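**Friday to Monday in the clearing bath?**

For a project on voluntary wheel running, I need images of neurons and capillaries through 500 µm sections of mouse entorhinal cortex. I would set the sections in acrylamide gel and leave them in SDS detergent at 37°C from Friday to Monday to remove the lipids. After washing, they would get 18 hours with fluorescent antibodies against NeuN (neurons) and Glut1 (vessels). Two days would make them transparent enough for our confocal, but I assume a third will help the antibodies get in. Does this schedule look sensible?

**Best answer**

Plan on two days. In acrylamide-embedded 500 µm mouse cortex cleared with SDS at 37°C, an 18-hour NeuN or Glut1 stain reaches less deeply after three days of clearing than after two. Going from one day to two does help NeuN, so the shortest time is not automatically the best.

Here is a starting recipe.

1. Fix in 4% paraformaldehyde for 48 hours at 4°C, then embed in 4% acrylamide without paraformaldehyde.
2. Clear for two days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9.
3. Wash for a day in phosphate-buffered saline with 0.2% Triton X-100, then heat in that buffer at 50°C for an hour.
4. Stain at room temperature with fluorophore-conjugated antibodies at 5 µg/mL. Three days is a workable staining time at this thickness.

The heating and the room-temperature incubation each improve both labels, but aren't known to make up for extra clearing.

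Results differ between labs, so test the timing before you use the runners' brains. Clear matched spare sections for one, two and three days, wash them equally, and stain all of them for 18 hours. Image the full thickness with identical settings, since the surfaces can look alike when the interiors don't.

For each antibody, subtract background and plot brightness against depth. Compare both the brightness and the depth where it drops to half its maximum. Weak binding can give a dim, flat curve that passes for deep penetration. A nuclear stain such as DAPI won't settle the matter, because it looks unchanged by the third day.

If three days is no worse on either measure, keep your weekend schedule. Otherwise, take the best shorter time that lets you image the center, and move the start to a weekday.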